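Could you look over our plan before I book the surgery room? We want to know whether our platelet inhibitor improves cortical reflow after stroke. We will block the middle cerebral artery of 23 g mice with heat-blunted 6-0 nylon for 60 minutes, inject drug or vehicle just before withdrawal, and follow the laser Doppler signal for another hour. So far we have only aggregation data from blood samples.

Coat your filaments with collagen first. After bare nylon comes out, flow can return unaided to over four-fifths of baseline, leaving your inhibitor little to improve. Collagen activates platelets and is intended to add thrombosis that outlasts withdrawal.

After blunting and disinfecting, dip each tip repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry. Aim for about 5 µg each, so that twenty gain about 100 µg. Expect recovery to roughly a third of baseline, leaving a treatable deficit. The evidence is preliminary, so first pilot coated against bare filaments in mice given vehicle.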